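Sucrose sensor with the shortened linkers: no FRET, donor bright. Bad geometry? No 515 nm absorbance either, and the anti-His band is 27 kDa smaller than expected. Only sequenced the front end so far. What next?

The acceptor is almost certainly missing, so leave the geometry alone for now. A badly oriented acceptor would still absorb at 515 nm, and an immature one would still run at full length, whereas 27 kDa is one whole fluorescent protein. The best bet is a frameshift or stop codon introduced when the second linker was shortened, ending translation just after the binding domain.

Sequence the rest now, ideally by whole-plasmid sequencing, or with a forward primer about 150 bases upstream of that linker plus a reverse read from the vector. Check the reading frame through the junction, looking for a base lost in the primer region or a retained stop codon. Send two or three sister colonies too, since primer errors often differ between clones and a correct one may already be on the plate. Otherwise, repair the junction with fresh primers.

The next possibility is that the acceptor gene was lost during cloning, which a diagnostic digest will show today as an insert about 700 bp short. This becomes the favourite if the His tag is C-terminal, because a prematurely terminated protein would not carry it. Reassemble with overlaps unique to each junction, since GFP-derived donors and acceptors have nearly identical ends and primers can land on the wrong one.

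If the whole plasmid is correct, suspect proteolysis, although shorter linkers make that less likely. Blot cells boiled directly in sample buffer with anti-GFP, alongside the original sensor. Full-length protein there, or a free 27 kDa band and yellow fluorescence in the column flow-through, would point to cleavage. In that case, express at 18 to 20 °C, purify cold with protease inhibitors, and add a Strep tag at the opposite end to select intact protein.

Before the next prep, check colonies for yellow fluorescence by exciting the acceptor directly at about 500 nm. Once you have full-length protein with both absorbance peaks, a sucrose titration will tell you whether the shorter linkers helped.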